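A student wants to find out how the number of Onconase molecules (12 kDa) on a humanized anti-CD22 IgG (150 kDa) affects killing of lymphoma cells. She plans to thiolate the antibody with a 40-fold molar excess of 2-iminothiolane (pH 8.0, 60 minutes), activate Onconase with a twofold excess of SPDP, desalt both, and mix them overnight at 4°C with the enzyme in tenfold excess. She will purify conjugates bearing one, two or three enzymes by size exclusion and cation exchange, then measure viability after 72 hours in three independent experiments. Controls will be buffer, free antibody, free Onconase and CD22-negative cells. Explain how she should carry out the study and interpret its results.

Let's draw the conjugate first. Iminothiolane puts thiols on antibody lysines, SPDP puts pyridyl disulfides on Onconase, and mixing joins them through a disulfide that cells can cleave. The cationic enzyme adds little size but appreciable charge, so size exclusion removes free enzyme and aggregates, while cation exchange separates the loadings.

Could random attachment spoil CD22 binding? An IgG has roughly eighty to ninety lysines, few of them near the binding sites, and the fortyfold reagent excess typically modifies only a handful. With one to three enzymes attached and two binding arms available, most molecules should bind well. Distorting the ranking would take a loss of binding comparable to the two- or threefold gain in payload. That is unlikely, and a flow cytometry titration against unmodified antibody will confirm it.

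Could extra positive charge cause uptake without CD22? It would have to rival receptor-mediated uptake at low concentrations, which is also unlikely, and our CD22-negative cells test it at every loading.

So we go ahead as planned. We thiolate with EDTA present, desalt and mix promptly while the thiols are fresh, and keep reducing agents out. After purification, we confirm each fraction's loading by nonreducing SDS-PAGE or intact mass and check its ribonuclease activity. We measure concentration allowing for the enzyme's contribution, then run full dilution series with all controls for 72 hours and fit an IC50 for each experiment.

We plot the results both per mole of antibody and per mole of Onconase. We expect potency per antibody to rise with loading, with conjugates far outperforming free enzyme, little effect from antibody alone, and CD22-negative cells largely spared. If the curves coincide per mole of Onconase, each enzyme contributes equally. If higher loadings still win, the benefit is more than proportional, and if they lose, we have diminishing returns.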